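**Labelling breaks for counting**

A proteomics researcher might assume that keeping every predicted sequence in a search database can only help. However, each spectrum is awarded to one candidate, and wrong variants can outscore the real peptide. Correct identifications fall, and deleting the bad matches afterwards doesn't recover them.

A test strip developer might expect more detector antibody to darken the line. When capture uses the same antibody, the line can fade instead, probably because the detector reaches the target first and leaves too few sites free. Both have oversupplied one contender for a limited set of openings.

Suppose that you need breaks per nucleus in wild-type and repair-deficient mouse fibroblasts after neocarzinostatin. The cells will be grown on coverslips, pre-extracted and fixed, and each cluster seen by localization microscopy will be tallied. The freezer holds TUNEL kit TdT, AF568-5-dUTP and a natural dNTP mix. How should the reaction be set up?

These nucleotides are also contenders, and openings taken by one are denied to the other. Each DNA end is like a spectrum or target molecule, with natural dNTPs in the position of the wrong variants or surplus detector. TdT probably adds them much faster than the bulky dye, so an ordinary one-hour, dNTP-rich TUNEL reaction leaves some tails wholly unlabelled. Both cell lines will seem to have fewer breaks than they do, and image processing cannot recover a dark end.

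Keep the dye nucleotide in excess and give it time:

1. Prepare 100 µL of TdT buffer per coverslip, with 50 µM dye-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme.
2. Incubate for about 12 hours at 37 °C, dark and thoroughly humidified, then wash three times in PBS.
3. Since these conditions are only qualitatively optimized, vary dNTPs and time on identically damaged coverslips. Choose a setting where background-subtracted counts level off and the no-TdT control stays low.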